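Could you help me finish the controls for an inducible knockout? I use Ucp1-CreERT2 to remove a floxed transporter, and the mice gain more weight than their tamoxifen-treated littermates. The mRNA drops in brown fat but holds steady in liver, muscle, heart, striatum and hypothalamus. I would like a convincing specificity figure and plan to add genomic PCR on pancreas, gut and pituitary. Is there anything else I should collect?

Choose the tissues after looking at a reporter cross. Your driver can recombine in a small fraction of choroid plexus cells despite a clean panel like yours, and even sensitive PCR misses a structure you never collect.

Breed your line to Rosa26-tdTomato and use your usual age, dosing and housing temperature. Include Cre-negative mice for background and uninduced carriers for leakiness. Examine organs widely for fluorescence, then section them, keeping the choroid plexus in the ventricles. Dissect each labeled site on its own and run your deletion PCR there, since the reporter may recombine more easily than your gene. If you use cold exposure, recheck the transcript in white fat afterward.

Find out whether the transporter works at any extra site in a way that could affect weight. If so, confirm with another driver or local deletion.

If you submit first, list the tissues tested and identify the choroid plexus as a reported, unexamined site. Support for it is limited to qualitative reporter labeling, so do not assume your transporter is lost there.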